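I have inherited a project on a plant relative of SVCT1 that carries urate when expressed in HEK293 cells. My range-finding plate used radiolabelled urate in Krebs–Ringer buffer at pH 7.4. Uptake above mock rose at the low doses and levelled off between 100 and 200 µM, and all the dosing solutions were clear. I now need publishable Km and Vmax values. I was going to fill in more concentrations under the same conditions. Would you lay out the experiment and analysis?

Filling in the curve at pH 7.4 is the right plan. Urate kinetics need a different buffer when affinity is so low that the substrate stops dissolving before transport saturates. That happens with mammalian SVCT1, whose five-minute uptake is roughly unchanged at pH 10, allowing millimolar solutions to be used once tracer uptake has been checked. Your transporter levels off by 200 µM in clear solutions, so its whole curve is already within reach. Raising the pH would gain you nothing, and a relative need not share SVCT1's tolerance.

1. Make solutions of 1, 2.5, 5, 10, 20, 50, 100 and 200 µM urate, counting the label towards each total. Keep sodium constant and check the final pH.
2. Follow uptake over time at both ends of that range. Pick a time within the linear phase at which the cells have removed less than about a tenth of the label.
3. Incubate expressing and mock cells in replicate wells at every concentration. Wash quickly with ice-cold buffer, lyse, and take samples for counting and protein measurement. Count a known volume of each dosing solution.
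4. Express uptake as counts per milligram per minute, and divide by the solution's counts per microlitre. Subtract the corresponding mock result to leave the transporter's clearance.
5. Multiply that clearance by urate concentration in µM. The product is the rate in pmol per milligram per minute.
6. Fit v = Vmax × S/(Km + S) by nonlinear regression and inspect the residuals. Make sure that you have points below Km and that the highest is at least about five times Km.
7. Repeat on independently transfected cultures, and publish both constants with confidence intervals, stating the pH, temperature and incubation time.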